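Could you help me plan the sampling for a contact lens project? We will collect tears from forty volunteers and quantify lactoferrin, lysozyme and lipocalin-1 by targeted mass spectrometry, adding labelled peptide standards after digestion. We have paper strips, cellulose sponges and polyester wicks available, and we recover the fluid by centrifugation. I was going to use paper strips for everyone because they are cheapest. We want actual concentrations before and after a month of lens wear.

Choose the collector separately for each protein. Absorbents can hold back some proteins far more than others, and your peptide standards enter too late to reveal this. Giving everyone paper strips might preserve rankings if the loss is proportional, but the concentrations would still be too low.

1. Collect tears with glass capillaries, making several pools that span low and high concentrations.
2. Divide each pool into four equal portions, at the volume you expect from a volunteer. Load three onto the candidate materials and leave the fourth without absorbent.
3. Hold and spin all four in identical tubes, then digest and measure them in one batch.
4. For every protein, calculate recovery as 100 × concentration after absorbent / concentration without absorbent.
5. Select the material with high, steady recovery across pools. A nonsignificant loss alone does not establish full recovery.

Use paper throughout only if it passes for all three proteins. Otherwise, collect on separate materials in a fixed order and never pool their fluids. I can't predict the winner, and a new brand will need retesting.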